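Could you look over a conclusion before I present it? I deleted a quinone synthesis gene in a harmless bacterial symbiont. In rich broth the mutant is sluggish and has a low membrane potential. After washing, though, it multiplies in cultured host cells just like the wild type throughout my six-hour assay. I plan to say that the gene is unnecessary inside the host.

First repeat the assay with depleted cells. Quinone survives washing and is recycled, so a pool too small for broth might still support several intracellular doublings.

Grow both strains in defined medium with enough quinone to keep the mutant viable but limit its yield, alongside amply supplied cultures. Assay each with and without a separately titrated add-back, and sample for longer. If only the depleted mutant fails and add-back rescues it, carryover probably misled you. Evidence for this comes from a single species, so test it. Meanwhile, claim only that broth-grown cells showed no defect in six hours.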